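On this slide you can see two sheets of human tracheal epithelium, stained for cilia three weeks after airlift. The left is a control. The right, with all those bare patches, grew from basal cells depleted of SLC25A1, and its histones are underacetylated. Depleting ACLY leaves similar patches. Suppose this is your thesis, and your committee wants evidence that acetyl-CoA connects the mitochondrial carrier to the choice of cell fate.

A rushed chapter would conclude that acetyl-CoA is irrelevant. You would overexpress ACSS2, feed acetate, see plenty of acetyl-CoA and probably even fewer cilia, and abandon a good hypothesis.

What did you assume? You assumed that the cell can use either source for this decision. Yet ACLY and ACSS2 probably serve different pools, and grinding up cells mixes them. That explanation is unproven, and excess ACSS2 might simply be harmful. You check by varying enzyme and acetate separately, in normal cells as well as depleted ones.

For your committee, give back the citrate. Pouring it on is insufficient, because basal cells have hardly any SLC13A5 to carry it inside. Express that transporter, culture with and without citrate, and show that citrate rises in the cells. Examine FOXJ1 promoter opening and H3K27 acetylation on day two, then count ciliated and goblet cells at week three.

Expect some of the cilia back with citrate, and no gain from the transporter alone. Put that beside your ACLY result, and you have a case that this fate depends on the citrate route.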